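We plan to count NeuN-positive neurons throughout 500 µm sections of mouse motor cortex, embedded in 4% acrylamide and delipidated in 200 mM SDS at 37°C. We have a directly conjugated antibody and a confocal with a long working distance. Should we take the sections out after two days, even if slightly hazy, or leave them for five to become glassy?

Your second option pushes a preparatory step as far as it will go. Useful output often peaks before that point, because harsher treatment also does harm. In fly salivary glands, a heat-triggered gene starts DNA replication more synchronously after 35°C than after 37°C, probably because cells recover unevenly from the hotter pulse.

Here, the extra days in detergent could give you a clearer section with a poorly labeled interior, and you would undercount deep neurons.

Take the two days. Under your conditions, labeling tends to be best after one to two days and can already be shallower by three, probably because epitopes are damaged. Labs differ on this, so check it with sections from three mice, cleared for one, two or three days. Stain for just 18–24 hours, image the full thickness with identical settings, and keep the time at which background-corrected signal stays above half its maximum deepest, without losing brightness. Then stain the real sections for three days and confirm labeling at their centres.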